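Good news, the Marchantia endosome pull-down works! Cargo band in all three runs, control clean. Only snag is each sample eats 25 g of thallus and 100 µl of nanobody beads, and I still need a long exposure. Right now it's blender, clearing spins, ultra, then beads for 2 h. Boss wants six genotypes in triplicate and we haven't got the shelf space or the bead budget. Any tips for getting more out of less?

Try dropping the ultra and adding beads straight to the cleared supernatant, since pelleted endosomes often clump and resuspend poorly. Swap the blender for razor chopping or a cold mortar, using young thallus and about 2 ml buffer per gram to keep the extract concentrated.

Pilot this with 5 g portions and 10 or 25 µl of magnetic beads for 30 to 60 minutes, alongside 5 g done the old way. Blot the clearing pellets, unbound fraction and eluate for bait. Bait in the pellets calls for better disruption or gentler spins, while unbound bait suggests too few beads. If free tag is saturating them, keep the ultra but spin onto a sucrose cushion.

If any clearing spin approaches 30,000 g, it may discard larger endosomes carrying your cargo. That's uncertain in Marchantia, so capture from that pellet too and compare cargo in the eluates.

Elute in 15 µl, load it all and use high-sensitivity ECL. Then grow three staggered batches, each with all six genotypes and your control, to spare the shelves.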